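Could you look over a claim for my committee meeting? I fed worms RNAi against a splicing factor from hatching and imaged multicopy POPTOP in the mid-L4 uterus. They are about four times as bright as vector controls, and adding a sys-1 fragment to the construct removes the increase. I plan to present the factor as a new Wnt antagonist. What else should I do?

Hold that claim, because SYS-1 dependence does not show that signaling rose. Uterine POPTOP can increase with nuclear POP-1, and loss of the activator LIT-1 brightens it two- to threefold. Findings vary between labs, so verify this with a temperature-sensitive lit-1 mutant shifted for the final day. Then image uterine GFP::POP-1 and, as an indirect fate test, count seam cells after diluted maternal RNAi. If nuclear POP-1 rises and counts fall below 16 per side, your factor may actually promote signaling. Until then, say only that knockdown raises the reporter.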